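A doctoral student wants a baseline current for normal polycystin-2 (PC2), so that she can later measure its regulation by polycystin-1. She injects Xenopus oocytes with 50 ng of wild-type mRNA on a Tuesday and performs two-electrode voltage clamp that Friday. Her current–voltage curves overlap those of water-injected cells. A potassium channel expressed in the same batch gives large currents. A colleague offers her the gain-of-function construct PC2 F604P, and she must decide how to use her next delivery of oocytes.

**Question 1. What should she change first, and how should she record?**

She should extend incubation to seven days and inject about 90 ng. More RNA alone is unlikely to help, since even that dose yields nothing detectable at days 3–5.

She injects 50 nL at 1.8 µg/µL, allowing spares for a week's losses. ND96 with antibiotic at 16–18 °C is a reasonable, unvalidated starting medium. Because the schedule comes from a single laboratory using continuous shaking, she initially tries 30, 60, 90 and 120 ng on days 5 and 7. She picks a condition that keeps cells healthy and clearly exceeds age-matched water controls.

Her bath is buffered 100 mM NaCl without added calcium. Holding at −50 mV, she measures at the end of 400 ms pulses from −100 to +100 mV in 20 mV increments.

**Question 2. Why would the offered construct mislead her?**

Its regulation can run in the opposite direction. Polycystin-1 bearing an immunoglobulin kappa signal peptide approximately doubles wild-type current and surface expression and weakens rectification. Paired with F604P, it decreases inward current and strengthens rectification without changing surface expression. Any F604P comparison group should receive only 30 ng, as higher doses can kill the cells.

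**Question 3. How can she tell that a late current belongs to PC2?**

Her best test is 1:1 co-injection with dominant-negative D643K, which should suppress the current without altering background when expressed alone. On scaled overlays, PC2 should rectify slightly outward, while the decaying endogenous current diverges above roughly +25 mV.

Switching to 100 mM KCl should enlarge inward current and straighten the curve. Reversal potentials should lie near −4, −11, −36 and −51 mV in 100 mM potassium, sodium, calcium and NMDG chloride, respectively, with 10 µM T16A(inh)-A01 partly blocking calcium-activated chloride current. Finally, she stains an extracellular tag on unpermeabilized oocytes.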